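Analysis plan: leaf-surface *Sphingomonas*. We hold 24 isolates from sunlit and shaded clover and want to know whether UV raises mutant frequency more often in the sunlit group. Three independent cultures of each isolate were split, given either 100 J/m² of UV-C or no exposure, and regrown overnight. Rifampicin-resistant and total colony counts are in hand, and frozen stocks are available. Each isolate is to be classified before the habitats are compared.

A mutant is counted only if it survives irradiation. Sensitive isolates can therefore appear unresponsive at 100 J/m², while overnight growth hides their losses. If shaded isolates die more readily, a difference in tolerance could pass for a difference in mutability.

Existing negatives will be labelled "inconclusive; lower doses not tested". Before comparing habitats, we will retest the collection as follows.

1. Independent mid-exponential cultures will be divided among 0, 2, 5, 10, 20 and 100 J/m², with medium, density and depth fixed. Controls with and without Pol V will receive every dose.
2. Survival will be measured immediately in each suspension, and mutant frequency (resistant/viable cells) after overnight regrowth in darkness.
3. Induction will be the median irradiated frequency divided by the median unirradiated frequency, assessed by rank tests with Holm correction and reported alongside dose and survival.

These doses rest on limited *Pseudomonas* evidence, so we will go lower if 2 J/m² kills heavily or responds most strongly. "Not detected" will require a negative series that includes low doses with good survival.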